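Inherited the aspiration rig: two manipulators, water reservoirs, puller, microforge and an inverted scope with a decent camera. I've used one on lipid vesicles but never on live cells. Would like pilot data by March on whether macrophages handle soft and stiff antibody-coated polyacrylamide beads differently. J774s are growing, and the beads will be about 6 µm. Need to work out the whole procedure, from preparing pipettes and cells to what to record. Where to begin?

Begin by holding one J774 and presenting a stiff bead with the second pipette. First confirm that both bead types are eaten in a dish and match in size and IgG staining.

Forge bores of about 5 µm for cells and 2 to 3 µm for beads. Block pipettes and chamber with 1% BSA for 30 minutes. Grow cells on non-treated plastic, pipette them off, and work in HEPES-buffered medium at 37°C. Rezero pressure often, since evaporation shifts it.

Hold cells with roughly 0.5 to 1 cm of water, touch the bead on, and release it once attached. Film every second for ten minutes, recording pressure, cup progression, closure time and failures.

Use the rig for mechanics, since assisted contact may hide differences in how often bound beads are eaten. For that, mix cells with surface-labelled beads and compare the fraction of cell-associated fluorescence surviving external quenching.

Aim for 20 cells per stiffness on the rig over three days, alternating types. If throughput disappoints, film beads settling onto adherent cells.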